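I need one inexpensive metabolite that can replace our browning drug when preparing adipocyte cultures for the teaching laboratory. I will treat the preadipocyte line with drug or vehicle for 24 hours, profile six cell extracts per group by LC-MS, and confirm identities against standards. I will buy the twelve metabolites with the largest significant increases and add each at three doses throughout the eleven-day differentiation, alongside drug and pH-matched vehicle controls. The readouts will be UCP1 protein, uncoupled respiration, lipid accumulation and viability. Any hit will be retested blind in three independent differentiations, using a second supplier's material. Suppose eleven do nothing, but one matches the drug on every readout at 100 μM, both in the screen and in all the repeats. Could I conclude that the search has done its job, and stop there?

Twelve compounds at three doses give me thirty-six chances of a lucky result, so the screen alone would not persuade me. Three independent, blinded differentiations are fresh tests of a single prediction, however, and chance is very unlikely to reproduce the drug's effects in all of them. An active contaminant is also improbable when material from a second supplier works equally well, and the matched vehicle deals with changes in solvent or pH.

Could the cultures only appear to have browned? More UCP1 might simply reflect more adipocytes, while leaky mitochondria in injured cells might pass for uncoupled respiration. Here lipid accumulation and viability both match the drug, alongside UCP1 protein and respiration, which leaves little room for either explanation. Agreement would be empty if the drug itself had failed, but the vehicle cultures run beside it show whether there was a response to match. The comparison also covers the full eleven days, so it tests the treatment I would actually use for a class.

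The route to the hit has real limitations. A 24-hour profile of preadipocytes misses later changes, and the largest increases need not be the most important ones. A dose of 100 μM may also bear little relation to what the cells make for themselves. I therefore could not claim that this metabolite mediates the drug's action, or that it is the best possible substitute. But I need neither claim. The profile only supplied candidates, and the successful one has since been tested directly. The eleven failures take nothing away from that evidence.

As for expense, 100 μM of a compound with a molecular weight of 200 is just 20 mg per litre of medium. Provided the catalogue price makes that cheaper than the drug, further searching would spend time and money on a need I have already met. I am confident of the result for this cell line and protocol, which is all the teaching laboratory requires. I would stop the search and prepare the class cultures with the metabolite at 100 μM.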